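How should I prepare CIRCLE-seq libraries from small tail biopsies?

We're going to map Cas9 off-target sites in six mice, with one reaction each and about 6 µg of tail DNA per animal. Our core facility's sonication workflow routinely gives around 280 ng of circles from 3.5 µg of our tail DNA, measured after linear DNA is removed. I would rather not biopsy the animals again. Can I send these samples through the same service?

The amount of genomic DNA you need is set by how much of it ends up as circles, and that depends heavily on the fragmentation workflow. Small biopsies become a problem when sonication needs its nominal 25 µg to make the 250 ng of circles for one reaction, or falls short even with that much. People in that position should move to enzymatic fragmentation with KAPA HyperPlus before taking more tissue, since it gets there from as little as about 3.5 µg of mouse tail DNA.

Your core, however, already gets 280 ng from 3.5 µg. That is 80 ng per microgram, on a par with the roughly 70 ng per microgram implied by the kit's input figure. You already have the recovery that you would be switching to obtain, and each of your samples covers a reaction with 2.5 µg left over.

So yes, use the same service. Submit 3.5 µg per mouse, have it sonicated as usual, and put 250 ng of the resulting circles into each Cas9 cleavage.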